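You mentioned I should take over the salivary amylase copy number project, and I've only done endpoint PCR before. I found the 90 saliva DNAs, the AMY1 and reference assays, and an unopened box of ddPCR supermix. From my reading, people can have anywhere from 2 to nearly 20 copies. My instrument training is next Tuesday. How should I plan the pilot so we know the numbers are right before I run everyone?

I'd pilot about eight saliva DNAs plus two or three controls of known copy number, and check digestion, DNA input and repeatability. Order the controls now, choosing Coriell DNAs with low, middle and high AMY1 values published from ddPCR or sequencing depth, since older qPCR values are less reliable. Before Tuesday, measure your DNAs by Qubit and check that the supermix is in date and suits the assays. Ideally you have probe supermix, a FAM AMY1 probe and a HEX two-copy reference. Confirm that the AMY1 assay excludes AMY2A and AMY2B.

Digestion matters most, because tandem AMY1 copies share a droplet and count as one unless cut apart. Choose an enzyme that cuts between copies but in neither amplicon (HaeIII and MseI are common candidates). Digest 200 ng with 5 to 10 units in the enzyme's own buffer for an hour at 37°C, then dilute so the buffer doesn't inhibit PCR. Some enzymes barely cut in EvaGreen supermix at room temperature, so if you're shown the shortcut of digesting during setup, check that it matches a separate digest with your enzyme and mix before adopting it.

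Start with 15 ng per 20 µL reaction, 900 nM primers and 250 nM probes (or just 100 to 250 nM primers for EvaGreen). At training, try a 55 to 65°C annealing gradient on one sample and pick the cleanest separation. Then run the pilot in duplicate with no-template controls, adding a high-copy sample undigested and at 5, 15 and 30 ng. Repeat from fresh digests another day. Saliva contains variable amounts of bacterial DNA, so adjust input to give 100 to 300 reference copies/µL, which keeps even 20 copies below saturation.

Copy number is twice the AMY1 to reference ratio. Go ahead when wells exceed 10,000 droplets, controls match, and results agree within about 5 to 10% across days and inputs. Values should sit near integers, mostly even ones. If high controls read low, suspect digestion first. If one sample looks odd, try a second reference gene.

Run all 90 in duplicate with the same controls on each plate. Telling 14 from 15 is hard, so merge four wells for high samples and keep the unrounded values for analysis.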